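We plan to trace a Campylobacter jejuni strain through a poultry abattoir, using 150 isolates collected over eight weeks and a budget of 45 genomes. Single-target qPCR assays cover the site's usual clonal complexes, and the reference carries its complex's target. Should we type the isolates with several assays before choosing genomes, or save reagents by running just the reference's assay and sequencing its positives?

The cheaper route lets one small feature, confirmed in one individual, decide membership of a group. Any member without that feature is then reported as absent. In mixed rat brain cultures, for example, the lectin IB4 lights up round microglia but can leave branched ones lost in the background, so totals come out low.

Here the reference is the easily seen form. Close relatives lacking the qPCR target would be discarded, and a contamination route might disappear with them. This happens in Listeria, where the marker for clonal complex 9, lmo1118, can be missing from part of a single clone. For Campylobacter it is a suspicion to test.

Take the first route, and reject an isolate only when it clearly belongs to another complex. Calibrate each cycle threshold cutoff on known positives and negatives at matched DNA input. Test target-negative isolates for the other complexes, commonest first, leaving intermediate signals unassigned. Confirm the species of the leftovers and sequence them alongside a spread of positives. If any leftover matches the reference genome-wide, search its reads for the target to distinguish gene loss from PCR failure.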